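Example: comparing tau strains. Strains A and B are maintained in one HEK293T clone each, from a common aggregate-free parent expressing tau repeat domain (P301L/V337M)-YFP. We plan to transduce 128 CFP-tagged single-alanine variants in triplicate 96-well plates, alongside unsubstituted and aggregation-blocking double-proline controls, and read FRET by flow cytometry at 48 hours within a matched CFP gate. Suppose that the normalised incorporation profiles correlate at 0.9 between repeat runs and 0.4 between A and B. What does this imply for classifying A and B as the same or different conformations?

A newly translated alanine variant finds itself in a cytoplasm already containing YFP-tagged aggregates. Because lentiviral expression takes many hours to develop, most of its opportunity to join them comes in the second day. From minute to minute it may diffuse, be degraded or dock at a fibril end, where it stays if its altered sequence fits the template. Existing tau-YFP keeps that template propagating, and brief harvesting is unlikely to release incorporated molecules. FRET therefore reports mainly on compatibility with the resident aggregate.

The variant also experiences a particular host clone, so clonal differences in chaperones, turnover or aggregate load could masquerade as structural differences. However, both clones share a parent, the CFP gate matches variant abundance, and the controls set each clone's scale. A host that simply incorporates tau faster would change the amplitude while largely preserving the correlation. To bring 0.9 down to 0.4, it would have to treat many nearly identical proteins differently according to the position of one alanine. Template packing does that naturally, whereas clonal variation is unlikely to do so on this scale.

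The molecule might also meet so many fibril ends in one clone that even a poor fit is incorporated by 48 hours. Such saturation would hide mild defects, but the strongest should still fall at the same positions. It would need to flatten much of one profile to explain the discrepancy, which is unlikely given the high repeatability and would be evident on plotting A against B.

A and B should be classified as different conformations. Correcting for measurement noise raises their correlation only to roughly 0.44, far below that expected for identical templates. The remaining similarity is compatible with shared amyloid-forming segments, while positions required by only one strain indicate where packing probably differs, without specifying either atomic structure.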